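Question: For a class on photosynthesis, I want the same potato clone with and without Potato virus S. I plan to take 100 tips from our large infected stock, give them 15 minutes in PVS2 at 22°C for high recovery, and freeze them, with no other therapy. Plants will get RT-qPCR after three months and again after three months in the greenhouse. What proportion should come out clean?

Best answer: Many people would warn about false negatives in young plantlets, but your greenhouse retest already covers that.

Look instead at why you picked your timing. You are maximizing survival in a process that only works if part of the sample dies. The more completely you preserve a mixed population of cells, the likelier it is to stay mixed. Your tips will probably come through with infected cells intact around the meristem, so expect lots of plants and none clean. You might then wrongly decide that freezing can never remove this virus.

It can, although the evidence is modest and the price steep. Keep tips in PVS2 until only 3–5% can regrow after freezing. Don't bother with a quicker dip, a compromise of 90 minutes or a long bath without nitrogen, as none of these clears it.

Try 120, 135 and 150 minutes on small lots, and take whichever leaves a few percent making proper shoots. Then expect something like one clean plant per 60 tips frozen, with some regenerants still infected. Raise your batch from 100 to comfortably above 180, and keep both rounds of testing.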